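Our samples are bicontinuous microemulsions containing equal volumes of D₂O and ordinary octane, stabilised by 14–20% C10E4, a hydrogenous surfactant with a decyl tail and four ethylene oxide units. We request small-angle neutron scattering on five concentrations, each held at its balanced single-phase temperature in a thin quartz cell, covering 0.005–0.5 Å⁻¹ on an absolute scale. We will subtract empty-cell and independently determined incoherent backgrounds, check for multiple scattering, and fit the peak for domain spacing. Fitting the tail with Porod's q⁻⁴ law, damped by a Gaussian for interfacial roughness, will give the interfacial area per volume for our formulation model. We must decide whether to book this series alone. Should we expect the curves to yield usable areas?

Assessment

Porod's law needs one dominant contrast step, and your samples provide it. D₂O has a scattering length density near 6.4 × 10¹⁰ cm⁻², while octane and the surfactant both lie close to zero. Neutrons therefore see water against everything else, with no strong separate film signal. Water penetrating the headgroups and molecular motion blur that boundary over a few ångströms, which is what your Gaussian describes.

The surfactant's hydroxyl hydrogen will exchange with the water, but there is only one per molecule. At 20% surfactant, that is about 0.6 moles per litre against roughly 44 moles of water deuterium. The contrast falls by only a percent or two, comparable to or below calibration uncertainty. Some surfactant also dissolves in the octane, but this barely changes the oil's contrast, and your measurement gives the actual interface without assuming that every molecule sits there.

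Next, the tail must be both separated from the peak and visible above background. Taking about 55 Å² per surfactant molecule gives an area per volume of roughly 0.011–0.018 Å⁻¹, implying spacings of a few hundred ångströms and a peak around 0.02–0.04 Å⁻¹. Porod's expression then predicts several inverse centimetres at 0.1 Å⁻¹ and a few tenths at 0.2 Å⁻¹ before damping. The incoherent background should be somewhat below one inverse centimetre. With that determined independently, you have a workable window for fitting both amplitude and roughness, and the highest angles confirm the baseline.

Finally, strong scattering could smear intensity from the peak into the tail, and temperature drift could cause phase separation. Your thin cells and multiple scattering check address the first. Holding each sample at its own balanced temperature addresses the second, and these are equilibrium phases, so their domains rearrange without coarsening during the exposure.

You should expect usable areas, probably good to around ten percent in absolute terms and better for comparisons across concentrations. I am confident enough to recommend booking this series alone, as you have described it.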